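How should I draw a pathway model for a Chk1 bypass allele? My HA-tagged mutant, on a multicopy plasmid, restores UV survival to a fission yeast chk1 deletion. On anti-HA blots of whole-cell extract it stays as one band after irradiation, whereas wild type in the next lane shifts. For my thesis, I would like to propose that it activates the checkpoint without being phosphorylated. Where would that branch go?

You could be drawing a branch that does not exist. Weak phosphorylation can accompany wild-type survival, and your blot can miss it. Multicopy expression already reduces the proportion of Chk1 that shifts, so a mutant can fall out of sight while the neighboring wild type remains visible. Enrich the protein and test the site directly first.

Prepare untreated and irradiated cultures of your mutant, wild type, S345A and empty vector. Give 100 J/m² on filters, then return the cells to medium long enough for strong wild-type phosphorylation.

Break them with beads in cold buffer containing 10 mM sodium phosphate pH 7, 150 mM NaCl, 1% NP-40, 10 mM EDTA, 50 mM NaF, 2 mM DTT, orthovanadate and protease inhibitors. Remove debris with a slow spin.

Combine 10 mg of protein with mouse anti-HA in 500 µL, using enough antibody to deplete Chk1 from the supernatant. Rotate for an hour at 4°C, then for another with 50 µL of protein A beads. After three washes in lysis buffer, boil for five minutes in 120 µL of 2× Laemmli buffer. Load 55 µL on each of two 8% gels. Blot one with antibody to fission yeast phospho-S345 Chk1 and the other with rabbit anti-HA.

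Any reproducible UV-induced phospho-band, however weak, removes the basis for your branch. An absent band means "no detectable S345 phosphorylation" only with comparable recovery, a responding wild type and no phospho-signal in the negative controls. Poor recovery settles nothing.

Even then, good survival should make you suspect sensitivity. The procedure is supported by few mutants, its false-negative rate is unknown, and it ignores other sites. Dilute the wild-type sample to check your detection limit. Also integrate the allele, since multicopy rescue can disappear at single copy.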